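Confirming shuttle plasmids in engineered Bacillus subtilis

A B. subtilis host built by plasmid integration can carry E. coli vector DNA around a chromosomal resistance marker. If both screening primers lie within that DNA, a PCR band cannot distinguish a transformant from the untransformed host.

The protease-deficient strain WB800N carries bla, the ColE1 origin and much of tetA because its disrupted cat marker sits within a pBR322-derived plasmid integrated at ispA. Its parent, WB800, very likely carries these sequences too. The insert shouldn't be assumed in unrelated strains, but in any organism, primers that also amplify the chromosome cannot prove transformation.

B. subtilis recombines homologous DNA, so a shuttle vector sharing these sequences may give resistant clones with no free plasmid. Insert-specific PCR shows that your gene is present, but not where it resides. How often integration happens here isn't established and may depend on the vector and delivery method. It is only a possible explanation for poor yield, which could instead reflect the signal peptide or protein folding.

With any similarly engineered host, review its construction history for shared sequence, especially the selection marker. Run your screening primers on untransformed cells, and replace any that give a band. If host and vector share sequence, run uncut and digested minipreps from several transformants beside the original plasmid, looking for free plasmid and the full fragment pattern.

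This takes a day or two, although finding free plasmid does not exclude an additional integrated copy. A workable way to recover plasmid from B. subtilis is to treat the cells with 1 mg/ml lysozyme in resuspension buffer for 30 minutes at 37 °C before the miniprep.

If many clones lack or lose the plasmid, first try a host without known vector remnants. One workable option is KO7A, made by moving PCR-amplified wprA::hyg into the markerless strain KO7 and selecting with 50 µg/ml hygromycin. It lacks the same eight extracellular proteases as WB800 and supports plasmid recovery and protein secretion, but carries a hygromycin marker and retains ispA. A yield advantage from switching hosts isn't established.

Selection plus PCR is adequate when host and vector are known to share no substantial sequence. When integration is intended and the locus is confirmed, the absence of free plasmid is the correct result.

Keep a verified, productive clone in your current host. For new work, prefer a host without vector remnants, and otherwise confirm free plasmid before banking a clone.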